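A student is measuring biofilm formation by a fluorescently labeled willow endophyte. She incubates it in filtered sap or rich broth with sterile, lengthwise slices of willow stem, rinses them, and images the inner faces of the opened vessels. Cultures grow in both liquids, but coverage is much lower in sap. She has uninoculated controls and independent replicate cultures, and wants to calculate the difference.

Coverage arises when cells reach a surface, attach, multiply and survive rinsing. It therefore depends on both liquid and surface. When bare glass or PVC stands in for a cellulose-rich vessel wall, low coverage in sap can reflect the substitute, and a carboxymethyl cellulose–dopamine coating is worth testing. Here the cells sit on actual vessel walls. Nothing needs imitating, so the ordinary calculation applies.

Each image contains bacterial signal and plant background. With a fixed threshold, define F as fluorescent area divided by total vessel area examined.

Uninoculated slices estimate the background contribution. Provided that it is small, corrected coverage is approximately C = F(inoculated) − F(control), using controls from the same liquid.

Fields from one culture are related observations, so average them to obtain one value per culture. The desired difference is then D = mean C(broth) − mean C(sap), with uncertainty calculated across independent cultures.

She should report lower coverage in sap under these static conditions, together with growth measurements, since a smaller population may account for some of the difference.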